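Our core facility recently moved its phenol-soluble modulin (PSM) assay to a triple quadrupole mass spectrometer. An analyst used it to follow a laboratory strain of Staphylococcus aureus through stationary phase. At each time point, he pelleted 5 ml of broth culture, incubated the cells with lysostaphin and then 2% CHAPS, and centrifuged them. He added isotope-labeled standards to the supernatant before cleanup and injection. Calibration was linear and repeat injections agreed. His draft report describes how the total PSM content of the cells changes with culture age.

The labeled standards went in after the lysate had been cleared. They correct for cleanup losses and ion suppression, but they cannot account for peptide already discarded. That matters because lysing S. aureus before CHAPS extraction recovers less PSM than washing intact cells, whichever detector follows. Released proteins or lipids may adsorb the peptides, though this has not been tested. His values are not totals, and the loss need not be constant over time.

He should repeat the series as follows.

1. Harvest 5 ml at each time point, record the cell density, and keep the medium for its own analysis.
2. Omit the enzyme. Suspend the intact cells in 300 µl of 6 M guanidine hydrochloride, add the labeled standards, and vortex for 10 minutes. Centrifuge at about 20,000g for 5 minutes.
3. Evaporate the wash, take it up in 1 ml of 40% acetonitrile, and centrifuge. Evaporate 800 µl, reconstitute it in 300 µl of water, and clarify it.
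4. Desalt as the instrument requires, and quantify against N-formylated calibrants using the internal standard ratios.
5. Express each amount per milliliter of culture. If calibration gives mass in the original extract, divide by 5 ml. If it gives mass injected, divide by 5 ml × 0.8 × the fraction injected.
6. Load equal cell equivalents of wash and lysate on an SDS-PAGE gel, and confirm that the wash shows fewer bands.

Because the size of the loss is not established across strains, he should also split an early and a late pellet into intact and lysed portions. Each is tested with and without unlabeled peptide added before the spin, with the labeled standards added afterward for this check. Recovery is the spiked result minus the unspiked result, divided by the amount added.

The revised report can then describe how extractable surface PSM changes with age. It should make no claim about intracellular content.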